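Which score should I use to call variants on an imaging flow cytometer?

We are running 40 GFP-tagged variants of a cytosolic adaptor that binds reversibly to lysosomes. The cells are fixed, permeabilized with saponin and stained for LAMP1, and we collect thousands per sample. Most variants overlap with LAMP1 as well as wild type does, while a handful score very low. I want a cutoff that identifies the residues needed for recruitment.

Set the cutoff using live cells. On any instrument, permeabilization can remove cytosolic protein and make poor recruitment look normal, even when other variants score low. Processing can also strip real lysosomal signal. Collecting more cells corrects neither error.

Rerun the variants unfixed with a live lysosome marker, gating on matched, near-endogenous expression. Build masks from that marker, subtract background, and calculate 100 × summed lysosomal GFP / summed cellular GFP. Judge each against wild type and free GFP. These artifacts are not seen consistently across labs, so plot live against fixed values for your panel.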